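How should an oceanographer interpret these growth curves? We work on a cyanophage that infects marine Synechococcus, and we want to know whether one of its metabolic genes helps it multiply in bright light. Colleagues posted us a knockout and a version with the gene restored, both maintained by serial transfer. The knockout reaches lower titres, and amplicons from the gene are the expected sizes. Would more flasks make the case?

Best answer: Extra flasks will sharpen your estimate of the gap without identifying its cause. You are assuming that the restored phage is the knockout with one thing put back. Yet serial transfer adds mutations, and picking a plaque fixes whatever its founder carried. Viral pairs from capable labs can have perfect target alleles and still be a dozen or more protein changes apart. That figure rests on narrow evidence from animal viruses, so find out your own.

Send DNA from the two lysates you actually used for whole-genome sequencing, adding the ancestor if you have it. Using a single reference, list point mutations, insertions, deletions and foreign segments, and flag stretches you cannot resolve. Note what each variant does to a protein and what fraction of the reads at its position support it.

If the lists agree apart from the knockout, you can ascribe the gap to that edit. Disagreement weakens your explanation without disproving it. In that case, test whether independently made knockouts grow poorly while several isolates with the gene intact grow normally.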